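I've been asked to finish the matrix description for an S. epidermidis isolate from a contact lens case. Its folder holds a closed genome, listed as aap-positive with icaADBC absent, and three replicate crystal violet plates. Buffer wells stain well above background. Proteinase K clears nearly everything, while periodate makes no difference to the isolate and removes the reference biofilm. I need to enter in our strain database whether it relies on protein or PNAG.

When would this pattern mislead me? In a PNAG producer, periodate can leave essential polymer holding, despite a good control, so a mixed matrix passes for protein alone. Labs differ on whether they see that, and with such a strain I'd check by running the PNAG-cutting enzyme dispersin B beside periodate.

But this closed genome lacks icaADBC, the genes required to make PNAG. There is none for periodate to overlook, so I don't need another assay. The ordinary reading stands, and I'm entering the isolate as protein-dependent and PNAG-independent under these growth conditions.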